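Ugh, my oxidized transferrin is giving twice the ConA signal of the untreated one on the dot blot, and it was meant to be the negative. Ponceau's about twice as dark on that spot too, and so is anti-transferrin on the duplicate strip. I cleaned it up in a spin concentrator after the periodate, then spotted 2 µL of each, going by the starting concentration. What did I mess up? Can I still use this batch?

You most likely spotted twice as much protein, because the spin concentrator left the sample more concentrated than it started. Ponceau and anti-transferrin both agree with that. But it also means ConA binding per unit protein is about unchanged, so this batch isn't a usable negative yet.

Measure both stocks by A280 or BCA and spot matched twofold dilutions from about 500 ng. Probe a duplicate strip with ConA preincubated in 200 mM methyl mannoside. If the sugar removes the signal, the oxidation was incomplete, which is my bet. Mild conditions, around 1 mM on ice, mainly attack sialic acids and spare the mannoses ConA binds, and old periodate or glycerol in the buffer can also leave them intact. If only the oxidized sample resists competition, leftover aldehydes are probably trapping the lectin and need reducing.

You can re-treat this batch to cover both. Exchange it into 100 mM acetate, pH 4.5, and add fresh periodate to 10 to 20 mM for an hour at room temperature in the dark. Desalt into PBS, reduce with fresh 50 mM sodium borohydride for 30 minutes, desalt again and remeasure before spotting. Take a mock sample through alongside.

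You want ConA near background with Ponceau matched. If that fails, use untreated transferrin with methyl mannoside as your specificity control, or buy nonglycosylated recombinant transferrin.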